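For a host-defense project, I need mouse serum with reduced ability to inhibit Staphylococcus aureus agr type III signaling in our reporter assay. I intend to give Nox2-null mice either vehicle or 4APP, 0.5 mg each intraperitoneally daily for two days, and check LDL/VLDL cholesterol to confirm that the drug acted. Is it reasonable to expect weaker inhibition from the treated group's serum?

Yes. That expectation fails in wild-type C57BL/6 mice, where 4APP halves LDL/VLDL cholesterol but isolated LDL is more oxidized and type III inhibition survives. Your animals lack Nox2, and in that genotype the drug further lowers serum activity that is already weak.

Test equal serum volumes from your drug and vehicle knockouts, keeping cholesterol as confirmation of drug action. For specificity, add back oxidized LDL, which restores inhibition, alongside equimolar native LDL, which does not. Describe the outcome as reduced inhibitory activity, and go ahead with your dosing plan.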